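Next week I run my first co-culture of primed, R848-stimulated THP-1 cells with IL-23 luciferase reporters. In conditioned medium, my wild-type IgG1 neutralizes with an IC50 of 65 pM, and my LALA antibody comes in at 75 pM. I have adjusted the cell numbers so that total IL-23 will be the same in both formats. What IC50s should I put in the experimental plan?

Write down about 65 pM for wild type and 750 pM for LALA, with 375-1,500 pM plausible for the latter. Equal total IL-23 does not justify carrying both old values over. Antibody must now catch newly secreted, locally concentrated cytokine for hours, which is probably why potency drops. Wild-type Fc holds antibody on the producers through CD64, restoring approximately its original potency, while LALA bears the whole loss.

Cover both with a twelve-point, threefold series from 150 nM. Support for these figures is slim, so repeat your conditioned-medium curves in parallel.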